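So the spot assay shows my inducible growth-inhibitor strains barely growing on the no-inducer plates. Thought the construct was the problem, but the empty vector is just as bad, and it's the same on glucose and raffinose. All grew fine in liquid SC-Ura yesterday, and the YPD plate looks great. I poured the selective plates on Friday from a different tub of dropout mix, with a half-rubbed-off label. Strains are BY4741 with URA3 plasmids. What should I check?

My bet is that the tub is the wrong dropout mix. BY4741 needs histidine, leucine, methionine and uracil, and your plasmids only supply the last, so a mix lacking His, Leu or Met would stop every strain on both sugars. With the empty vector equally sick and the liquid cultures healthy, there is no reason to blame the construct.

These are the possibilities, likeliest first.

1. The mix lacks something besides uracil. Double dropouts such as -Leu-Ura and -His-Ura are easily confused with -Ura, and the faint growth would be cells using up their reserves. Repour with the tub you used for the liquid medium.
2. The recipe didn't suit this tub. Some powders contain only the supplements, while others include the nitrogen base, so a straight swap can leave out YNB. You need 6.7 g/l YNB with ammonium sulfate, or 1.7 g/l of the kind without it plus 5 g/l ammonium sulfate. Check the dropout amount too, as it ranges from about 0.7 to 2 g/l by formulation.
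3. Something else went wrong with Friday's batch, such as the pH or overlong autoclaving. Soft or browned agar would point that way. Adjust to about pH 5.8, autoclave the agar separately and add sterile sugar afterwards.

To tell these apart, spread the empty-vector strain thinly on a spare Friday plate. Put well-separated 10 µl drops of histidine, leucine and methionine stocks (about 10 mg/ml) on it, plus one spot with all three. Growth around a drop in one or two days identifies what is missing. If nothing rescues it, suspect the nitrogen base or the batch. Streak the same strain on a trusted SC-Ura plate alongside.

I wouldn't wait for that result. Pour fresh plates today from the ingredients that worked in liquid, including the inducer plates, and start new overnights. If the old tub is empty, borrow some or make minimal plates with 20 mg/l histidine, 100 mg/l leucine and 20 mg/l methionine. Set the mystery tub aside so nobody else uses it.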